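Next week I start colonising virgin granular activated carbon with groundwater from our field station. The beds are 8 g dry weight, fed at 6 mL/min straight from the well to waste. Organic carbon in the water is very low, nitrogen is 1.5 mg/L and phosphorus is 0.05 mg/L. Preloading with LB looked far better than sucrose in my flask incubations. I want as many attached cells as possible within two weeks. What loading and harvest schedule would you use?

I would load sucrose. Your flasks probably ran out of minerals, which handed LB the advantage, but the well will keep supplying them while the sugar remains adsorbed.

Multiply concentration by flow and time, then divide by bed mass. Your 69 L over eight days provides about 13 mg nitrogen and 0.43 mg phosphorus per gram. Both exceed the approximate 1.2 mg and 0.26 mg needed for 10 mg substrate carbon. With that supply, sucrose can produce several times the biofilm that LB does.

Agitate each bed's carbon in 400 mL of sterile 0.48 g/L sucrose for 24 hours at room temperature. Verify loading from the drop in dissolved organic carbon, give it a quick rinse, pack it and connect the well.

Harvest near day eight, treating that date as approximate. Numbers fall afterwards and resemble those on untreated carbon by about two months. Since this pattern is known from only one groundwater, include an LB bed and an untreated bed. Sonicate them all alike and compare flow cytometry counts per dry gram.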